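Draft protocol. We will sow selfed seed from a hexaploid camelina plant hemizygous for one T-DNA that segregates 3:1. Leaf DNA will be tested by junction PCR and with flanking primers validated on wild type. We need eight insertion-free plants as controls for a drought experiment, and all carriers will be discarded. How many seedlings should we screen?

Comments. The flanking product is recognised only by length, so a related molecule could pass for it, much as folded, uncut DNA passes for cleaved DNA on a gel. In a hexaploid, a homeolog may amplify when both target copies are interrupted, making homozygotes appear hemizygous. That matters only if those classes are treated differently. Here both give the junction band and both are discarded, so the yield of controls remains one in four.

1. Raise 48 seedlings without selection. Expect about twelve insertion-free plants, with a better than 90% chance of at least eight.
2. Run both reactions with the usual carrier, wild-type and water controls.
3. Repeat any sample that gives neither band.
4. Keep eight plants that give only the flanking band.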